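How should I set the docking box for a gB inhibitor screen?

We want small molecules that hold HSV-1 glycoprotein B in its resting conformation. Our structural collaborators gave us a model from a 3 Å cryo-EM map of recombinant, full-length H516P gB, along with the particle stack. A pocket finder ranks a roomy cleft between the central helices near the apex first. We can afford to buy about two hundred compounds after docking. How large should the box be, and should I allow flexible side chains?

Replace the receptor model before choosing a box, because that cleft may not exist in resting gB. H516P traps a primed conformation in which the central helices kink and spread. The closed trimer needs those helices straight, as the postfusion trimer does, so the proline probably disfavors both. Compounds fitted into your cleft could favor the open form, and better docking settings will not correct that.

Reprocessing the mutant stack is unlikely to recover closed particles. Use a verified closed wild-type model, or ask your collaborators to obtain one as follows.

They should express unmutated residues 31–904, preceded by a signal peptide and an N-terminal affinity tag, in human suspension cells, then extract with DDM/CHS at pH 8. Something like four-fifths of that material should be closed. Both the membrane-proximal region and the tethering helix near 90–105 must stay intact, since they secure the fusion loops and neighboring subunits respectively.

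Next, they should sort the prefusion-like particles into 3D subclasses and count them. Your receptor is the class with a sealed apex and straight, closely bundled helices. Set aside classes with a fissured top, kinked helices and weak tether density.

For follow-up binding assays that need a single conformation, request S392C/A527C without H516P. That disulfide ties domain II to the central helix in the closed position, whereas Q532C lies along the direction of opening. Keep docking against wild type, because the link distorts the loop around 392. Have each mutant checked structurally against wild type, ideally a virion-derived map, as "prefusion" antibodies can bind both states.

The expected proportions have only limited support, all in detergent, and aggregation can conceal postfusion trimers, so check each preparation.

Then rerun the pocket finder, superpose the two models to see whether your cleft survives, and choose the box and flexible side chains around a site present in the closed trimer.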